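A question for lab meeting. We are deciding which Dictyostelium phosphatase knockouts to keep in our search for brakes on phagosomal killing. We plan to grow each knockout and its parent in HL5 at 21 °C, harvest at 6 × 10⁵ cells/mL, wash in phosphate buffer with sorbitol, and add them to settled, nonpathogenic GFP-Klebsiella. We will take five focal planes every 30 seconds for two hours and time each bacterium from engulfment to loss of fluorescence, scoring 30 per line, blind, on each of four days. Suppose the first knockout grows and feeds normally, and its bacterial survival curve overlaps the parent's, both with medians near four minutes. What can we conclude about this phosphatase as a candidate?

You are looking for brakes, so an interesting knockout should kill faster than its parent. The parent already takes only four minutes, which makes me ask how much of that time a knockout could remove.

Normal growth and feeding argue against a generally sick cell, and starting each clock at engulfment takes uptake rate out of the comparison. Bleaching should be slow beside the abrupt loss you score, and five planes should keep most bacteria in view. Blind scoring on four days guards against bias and one odd culture. None of these worries me much.

Now consider what fills those minutes. The phagosome has to close, shed its actin, and acquire proton pumps and lysosomal contents. The bacterium then has to be breached or acidified enough for its GFP to go dark. I would allow two to three minutes for delivery and quenching, even with very efficient killing. That leaves only one or two minutes on which a brake on the killing machinery could act. Doubling the speed of that step would move the median by 30 to 60 seconds.

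Against that, you have 120 bacteria per line. If individual times scatter about twofold, the difference between medians is uncertain by roughly a minute at the usual confidence level, before adding variation between days. So a substantial brake could hide inside overlapping curves, whereas a defect stretching killing to ten minutes would be obvious. Faster imaging would help little, because the scatter is mostly biological. With prey that survived twenty minutes, the same doubling could save eight or nine.

I would conclude that this phosphatase is not needed for rapid killing of this Klebsiella, but remains unresolved as a brake. Keep it, and make the decision using the same assay with a fluorescent bacterium that the parent kills in fifteen to thirty minutes, confirming that timing in the parent first. My minimum time is only an estimate, but I am fairly confident that this overlap is too weak a reason to discard the line.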